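When does a strong signal make a poor test? In virus-like particle assays, a defective genome suppresses a reporter in recipient cells. Supplying those cells with extra copying machinery boosts the signal but can mask the suppression, probably by ending competition for scarce proteins.

Likewise, yeast that must splice a reporter to grow need very little product. A splicing mutant grows well until the reporter is made inefficient. Both tests lose their discrimination when success comes too easily.

**Exercise**

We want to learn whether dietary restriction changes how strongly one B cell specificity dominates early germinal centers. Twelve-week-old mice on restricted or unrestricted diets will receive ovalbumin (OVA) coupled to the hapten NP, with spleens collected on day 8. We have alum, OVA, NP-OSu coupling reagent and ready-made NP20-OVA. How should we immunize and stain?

**Solution**

The ready-made antigen makes success too easy for NP binders, as extra machinery or efficient splicing does for the reporters. From about 17 NP per OVA, they dominate so thoroughly that a further advantage can go unseen. Diet could then falsely appear irrelevant.

Couple your own antigen, aiming for about 3 and 9 NP per OVA. Two are needed because either competitor can lead. Pilot them at 100 µg in alum, confirming opposite dominance with both populations measurable. Give each conjugate to mice on each diet, stain for NP and OVA binders, and compare dominant-to-subdominant ratios. A diet that sharpens dominance should favor OVA with the lighter conjugate and NP with the heavier.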